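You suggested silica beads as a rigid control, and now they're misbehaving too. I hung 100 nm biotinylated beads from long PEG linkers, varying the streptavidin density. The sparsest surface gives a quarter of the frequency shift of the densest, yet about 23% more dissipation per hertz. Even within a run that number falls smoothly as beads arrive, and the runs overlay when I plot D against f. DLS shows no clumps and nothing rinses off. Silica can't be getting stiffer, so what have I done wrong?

You've done nothing wrong. Dissipation comes mainly from beads shearing the liquid, and neighbours' flows interact even when sparse. For tethered particles, even rigid ones, |Δf| is proportional to coverage while ΔD grows roughly as coverage^0.85. A quarter of the shift therefore gives 4^0.15 ≈ 1.23 times the ratio, matching your 23%. Your overlaying runs support this: streptavidin density changes how many beads bind, with no sign that it changes how each behaves.

You can use the data you already have:

1. Zero just before bead arrival and plot log ΔD against log |Δf| for one overtone, skipping the first 2 to 3 Hz.
2. Check that the slope is near 0.85, since dense silica on flexible PEG could differ.
3. Compare a = ΔD/|Δf|^0.85, where the gap should largely vanish.

Don't extrapolate the ratio to zero, because it keeps climbing. If the slopes differ, compare ratios at a shift every run reaches. Treat your real samples likewise if tethered, so coverage isn't mistaken for stiffening.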